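A floppy protein fragment can grip its partner at two sites, one strong and one weak. After purification under unfolding conditions, the weak grip may largely vanish, possibly because local structure that aligned the two fails to recover. A functional group can thus be present yet ineffective without the arrangement around it.

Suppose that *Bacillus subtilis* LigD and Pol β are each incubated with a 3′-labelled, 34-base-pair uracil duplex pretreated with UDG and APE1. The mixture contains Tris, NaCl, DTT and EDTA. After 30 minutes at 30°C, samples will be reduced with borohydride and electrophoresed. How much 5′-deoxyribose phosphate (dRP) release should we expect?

Here too the reactive group is present in an incomplete setting, which can leave it poorly aligned. The flaw lies in the DNA, however, so gentler protein purification would not help. A one-nucleotide gap separates the upstream end from the downstream duplex, and LigD apparently needs them to meet. Expect clear release by Pol β and essentially none by LigD, which could be mistaken for its having no lyase.

LigD's cleavage needs no metal, but becomes detectable only after gap filling, which does. Replace the EDTA with 0.6 mM MnCl₂ and supply 10 µM templated dNTP. With 60 nM enzyme and 0.5–1 nM DNA, expect roughly half the dRP to be released, counting 5′-phosphate, adenylated and ligated products together.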